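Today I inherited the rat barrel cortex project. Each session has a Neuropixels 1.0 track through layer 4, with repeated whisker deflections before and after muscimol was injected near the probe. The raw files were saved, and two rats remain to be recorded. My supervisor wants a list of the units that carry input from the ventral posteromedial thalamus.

My first thought is to pick whatever ignored the drug. But thalamic axons can drop by around 80% when cortex is inactivated, so that list could be empty even with good axons present. I need units that still fire where their neighbors have practically stopped.

I'll calculate after/before rates, exclude changing waveforms, and compare within well-silenced stretches of each session. A fifth remaining against a fiftieth is only a guide. It comes from mouse visual cortex, and reports elsewhere are mixed, so I must check it in our rats.

Could a survivor just be a cell the drug missed? Yes, so I also need its shape. I'll recover the tiny and messy clusters, average up to 50,000 raw spikes apiece with sampling offsets corrected, and view several milliseconds clipped near 5 µV. I want a second peak longer than 1 ms across more than ten channels. Narrowness alone could mean an interneuron.

I'll list units with both features as putative and leave disagreements unlabeled. In the remaining rats, I'll silence the thalamic nucleus last and see whether the survivors go quiet.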